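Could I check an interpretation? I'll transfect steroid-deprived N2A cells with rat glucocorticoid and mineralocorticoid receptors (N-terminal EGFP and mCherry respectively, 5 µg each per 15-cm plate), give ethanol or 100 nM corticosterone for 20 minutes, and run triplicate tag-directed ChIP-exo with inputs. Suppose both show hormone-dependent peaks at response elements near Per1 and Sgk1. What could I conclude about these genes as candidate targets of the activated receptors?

If I imagine this conclusion proving wrong despite clean inputs and ethanol controls, I look first at the step they cannot see, between binding and transcription. A bulky N-terminal tag could weaken activation while leaving binding intact. But to nominate false targets, it would have to send the receptor to sites that the untagged protein ignores. The DNA-binding and hormone-binding domains are unchanged, and hormone-dependent peaks at response elements show both working, so I find that unlikely.

Working further back, I wonder whether overexpression could fill sites that normally stay empty. That is plausible for weak, unfamiliar peaks, but Per1 and Sgk1 are well-established corticosteroid-responsive genes. Extra receptor may raise their peaks, but is unlikely to have invented them.

I would conclude that corticosterone recruits both tagged receptors to response elements near Per1 and Sgk1, making both genes good candidate direct targets of each receptor in these cells. Occupancy alone doesn't establish induction, or that the two receptors sit on the same DNA molecule together. To move from candidate to regulated target, I would measure nascent RNA after hormone with each receptor expressed separately.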